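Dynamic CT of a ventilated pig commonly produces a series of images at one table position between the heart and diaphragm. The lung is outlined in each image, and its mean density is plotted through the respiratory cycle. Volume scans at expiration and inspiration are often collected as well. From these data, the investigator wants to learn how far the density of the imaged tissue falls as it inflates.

Let z be distance cranial to the imaging plane, and let E(z) and I(z) be expiratory and inspiratory density. Direct subtraction gives

observed change = I(0) − E(0).

During inspiration, however, the original tissue travels a distance d caudally and ends at −d. Hence

tissue change = I(−d) − E(0).

Over a few millimetres, density is approximately linear with slope g, so I(−d) ≈ I(0) − g × d. Substitution gives

tissue change ≈ observed change − g × d.

Everything turns on the sign of g. Basal collapse suggests a negative slope, but the equation involves only the immediate neighbourhood, where pig lung grows denser towards the hila at approximately 3 HU/mm. With g and d both positive, the tissue's change is more negative than the observed change. Incoming denser lung masks part of the fall, typically by an estimated 5–15 HU.

The derivation dictates the procedure.

1. Image three neighbouring slices at once while ventilation continues, as holding the breath can recruit lung and alter the slope.
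2. Omit large vessels and bronchi consistently so that they do not distort the means.
3. Obtain g by regressing inspiratory mean density on z.
4. Obtain the slice's mean d by deformably registering the expiratory volume to the inspiratory volume and verifying alignment. Repeat for each PEEP and for ventral-to-dorsal bands, which move unequally.
5. Apply the equation. For illustration, −110 HU with g = 3 HU/mm and d = 5 mm becomes −125 HU.
6. Test the result by comparing tracked-tissue and fixed-plane changes in the volumes.

The correction awaits direct validation, and evidence from different laboratories is mixed, so check g in your own preparation, especially at another level or with another posture or injury. If g and d are unavailable, present the fall as a fixed-plane value that is probably conservative.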